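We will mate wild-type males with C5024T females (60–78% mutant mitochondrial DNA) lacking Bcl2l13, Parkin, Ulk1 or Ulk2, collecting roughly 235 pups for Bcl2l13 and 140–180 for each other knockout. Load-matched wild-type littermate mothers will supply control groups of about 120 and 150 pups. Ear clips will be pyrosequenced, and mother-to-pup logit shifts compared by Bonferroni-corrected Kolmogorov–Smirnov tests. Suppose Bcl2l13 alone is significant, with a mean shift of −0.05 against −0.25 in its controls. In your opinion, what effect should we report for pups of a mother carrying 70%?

Your larger Bcl2l13 group raises the question of whether it alone reached significance simply because it had more power. Precision depends on both arms, however. Comparing 235 pups with 120 gives an effective size, n₁n₂/(n₁+n₂), of about 80, or 92 with the larger control group, while the other comparisons give about 65–82. The standard errors therefore differ by at most a fifth. Assuming a rough pup-to-pup standard deviation of 0.4 logits, all are around 0.04–0.05, against a difference of 0.20. An equally large effect in another knockout would usually be detected, although a smaller one could be missed.

I also considered whether an average shift applies at 70%, since selection against C5024T strengthens as loads approach the ceiling of roughly 80%. That would matter if the groups had different maternal loads or you were extrapolating to an extreme. Your mothers are load-matched and 70% is near the middle of their range, so the average is a reasonable approximation.

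Using natural logarithms, 70% corresponds to a logit of 0.847. The control shift takes this to 0.597, or 64.5%, and the knockout shift takes it to 0.797, or 68.9%.

I would report that a typical pup of a 70% mother is predicted to carry about 69% if she lacks Bcl2l13, against about 64.5% if she is wild type. That is roughly 4.4 percentage points more mutant DNA, or a 1.22-fold higher mutant-to-wild-type ratio. Maternal loss of Bcl2l13 thus weakens purifying selection, removing about four-fifths of the mean shift as a point estimate. Give a confidence interval for that difference with pups grouped by mother, since the Kolmogorov–Smirnov test does not supply one, and describe the other knockouts as showing no detected effect.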